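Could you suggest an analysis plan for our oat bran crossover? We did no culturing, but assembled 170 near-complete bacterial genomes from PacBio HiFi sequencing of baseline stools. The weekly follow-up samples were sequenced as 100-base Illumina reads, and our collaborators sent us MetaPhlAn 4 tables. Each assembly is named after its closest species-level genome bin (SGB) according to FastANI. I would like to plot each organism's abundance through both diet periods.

Before plotting, find out what MetaPhlAn calls each assembly. FastANI compares whole genomes, whereas MetaPhlAn detects marker genes. Even within one database release, every genome nearest to one SGB can be reported under another, so your curve would show false zeros or the wrong organism.

1. Confirm that FastANI used SGB centroids from your collaborators' release. Treat best hits above 94% identity and 30% aligned fraction as provisional.
2. With only 170 genomes, test them all, however strong the match. Simulate 100-base Illumina reads from each separately with ART at tenfold coverage.
3. Profile those reads with your collaborators' exact version, database and settings. Expect one dominant SGB. Several substantial hits suggest a contaminated assembly or ambiguous markers.
4. Compare labels within each bin. Keep agreements, adopt MetaPhlAn's label where it consistently differs, and settle mixed bins genome by genome.
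5. Give assemblies that missed the cutoffs their MetaPhlAn label, dropping those neither method assigns.

Save both labels and your choice, then join on the printed identifier, including any group suffix. An assembly undetected in its own reads has unknown abundance.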